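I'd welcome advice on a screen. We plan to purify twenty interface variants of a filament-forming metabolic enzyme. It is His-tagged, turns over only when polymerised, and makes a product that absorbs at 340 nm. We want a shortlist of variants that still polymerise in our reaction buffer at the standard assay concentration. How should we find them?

The convenient readout is activity, so first consider whether it could stay normal without assembly. A signal produced before the final step will overstate completion. That happens with human cystathionine beta-synthase, whose dimers are active, so a fully active interface variant can show no filaments on cryo-EM grids.

Your enzyme has to polymerise before it turns over, which means that free building blocks cannot supply the signal. You are also asking about the same buffer and concentration in which you will measure it.

Go ahead with an ordinary activity screen. Follow initial rates at 340 nm at equal enzyme concentrations, include wild type and a no-enzyme blank, and shortlist the variants that are reproducibly active.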